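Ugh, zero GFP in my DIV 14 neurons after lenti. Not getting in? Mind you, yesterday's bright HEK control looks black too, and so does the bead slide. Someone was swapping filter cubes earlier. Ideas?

It's almost certainly the microscope, most likely the filter cube. Beads fluoresce whatever your virus does, so you haven't learned anything about the transduction yet. Put the neurons back in the incubator, focus on the bead slide and look for blue light at the sample with GFP selected, using a piece of paper on the stage.

- If the light is the wrong colour, the GFP cube has probably moved and no longer matches its label or software position. Try the other slots, looking for roughly 470 nm excitation and 525 nm emission.
- If there's no light, check that the cube is seated and the turret has clicked into place. Then check the shutter and lamp, which may have been left closed or off after the swap.
- If there's blue light but no image, check the eyepiece/camera selector, emission filter and exposure.

Use the camera while testing, since an incomplete cube can send intense light to the eyepieces. Asking whoever swapped the cubes may be quickest of all, and another microscope will do in the meantime.

Once the beads and HEK cells are bright again, recheck the neurons against an untransduced well. They're often dimmer than HEK cells and can need five to seven days after transduction to show clearly.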